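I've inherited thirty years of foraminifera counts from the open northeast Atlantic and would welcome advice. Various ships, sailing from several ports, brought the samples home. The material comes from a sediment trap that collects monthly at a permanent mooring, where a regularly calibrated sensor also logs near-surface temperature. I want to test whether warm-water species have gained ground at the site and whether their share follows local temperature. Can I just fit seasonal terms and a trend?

You can. Changing ships and ports matter when samples are gathered along the way, because new routes cross different water and can produce a temperature trend quite unlike the region's. Your ships only carried the samples home. The collecting and the temperature logging happened at one mooring, so their routes have no bearing on either series.

Start by averaging the sensor readings by month, and regress those means on calendar month and year to get the local temperature trend. Next, model the number of warm-water shells out of the total counted with a beta-binomial regression, again using calendar month and year. A positive year coefficient means that their share has grown.

To see whether the share follows temperature, add the monthly temperature anomaly, which is each month's value minus the long-term mean for that calendar month. Choose any lag for growth and sinking beforehand. Keeping year in this model helps distinguish a temperature association from two unrelated trends.

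Account for correlation between successive months when calculating intervals, and write up the findings for the mooring site.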